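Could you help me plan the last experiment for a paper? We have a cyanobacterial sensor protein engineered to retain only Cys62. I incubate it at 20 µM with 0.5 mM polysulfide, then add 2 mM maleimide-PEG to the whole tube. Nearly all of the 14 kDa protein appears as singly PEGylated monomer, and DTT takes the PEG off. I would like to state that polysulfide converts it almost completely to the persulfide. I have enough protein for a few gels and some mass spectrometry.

Your priority is to remove some treated protein before the label goes in. Polysulfide may have tied Cys62 to a second subunit, and labeling can sever that link. Even complete dimerization could produce your gel, so high labeling yield does not settle the claim.

1. Repeat the treatment and make three aliquots. Keep one free of label, PEGylate another, and follow PEGylation with excess DTT in the last.
2. Run them unboiled on one non-reducing SDS gel, alongside reduced, copper-oxidized and cysteine-free controls. Disulfide dimers tolerate labeling, so the copper sample cannot reveal this problem.
3. In the label-free lane, divide the 28 kDa intensity by the sum of the 28 and 14 kDa intensities to estimate crosslinking.
4. Obtain masses with and without iodoacetamide, looking for the trapped persulfide at +89 Da. Examine the dimer region as well, because MALDI monomer peaks can mislead.

If the protein starts as monomer, write "persulfide or longer sulfur chain." If it starts as dimer, write "sulfur incorporation with a probable intersubunit bridge." Keep the word "probable," because direct evidence for that structure is lacking.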